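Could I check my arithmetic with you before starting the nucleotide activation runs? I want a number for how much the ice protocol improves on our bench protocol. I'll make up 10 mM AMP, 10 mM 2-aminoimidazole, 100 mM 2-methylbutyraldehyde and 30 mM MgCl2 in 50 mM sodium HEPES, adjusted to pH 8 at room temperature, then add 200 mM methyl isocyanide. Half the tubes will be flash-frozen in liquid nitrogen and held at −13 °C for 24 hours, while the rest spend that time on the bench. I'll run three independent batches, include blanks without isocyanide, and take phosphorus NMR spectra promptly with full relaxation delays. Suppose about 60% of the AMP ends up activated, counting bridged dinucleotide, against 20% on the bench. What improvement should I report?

I'll start with what the spectrum counts. With full relaxation, each integral is proportional to the number of phosphorus atoms, so the activated fraction is the imidazolide signal plus the bridged dinucleotide signal, divided by total phosphorus. The bridged species contains two phosphorus atoms and accounts for two AMPs, so its integral needs no further doubling. HEPES adds no phosphorus background.

Could something else supply that signal? Isocyanide chemistry can also give an imidoyl phosphate intermediate and some diadenosine pyrophosphate, which appear in the same general upfield region, and blanks without isocyanide would contain neither. To erase the advantage, though, about two thirds of the signal assigned to product in the frozen samples would have to be misassigned. That seems unlikely with aminoimidazole present to capture the intermediate and with the peaks assigned individually. If freezing did nothing, I'd expect similar spectra from both halves of each batch. Prompt acquisition also limits hydrolysis after thawing, which would tend to reduce the apparent benefit.

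I also wonder about pH. HEPES becomes more alkaline on cooling, by roughly half a unit over this range, and freeze concentration may move it further. That could contribute appreciably to the yield, alongside concentrated reactants, slower hydrolysis and better retention of volatile isocyanide. But you are comparing two protocols, and all those changes are part of what the ice protocol does. They would need separating only if you claimed that concentration alone caused the gain.

I'd report a threefold higher activation yield at 24 hours, 60% against 20%, which is a gain of 40 percentage points. That corresponds to about 6 mM against 2 mM of AMP in activated forms. State that bridged dinucleotide is included and that pH 8 was set at room temperature, and describe the figure as a yield ratio, since one endpoint doesn't give a rate.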